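Dear colleague,

Anyone glancing at glioma cultures after a fortnight in serum might decide that a gene does little to keep them stem-like, since cells with and without it lie equally flat. By week four or five, however, rare cells with the gene can regrow floating spheres while the knockouts do not. A capacity that takes time to emerge is invisible to a test that finishes first. That brings me to your plan.

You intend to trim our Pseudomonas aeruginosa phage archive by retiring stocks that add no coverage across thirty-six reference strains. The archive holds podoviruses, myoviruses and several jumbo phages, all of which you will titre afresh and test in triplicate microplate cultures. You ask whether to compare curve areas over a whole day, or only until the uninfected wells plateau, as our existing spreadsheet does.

The spreadsheet would base a permanent decision on an early look, when the tardy and the useless are still alike. A cloudy well at the plateau is your flat glioma culture. You needn't wait weeks or hunt for rare cells, since only the timing problem carries over. But some jumbo phages lyse cultures only after the control is stationary, and you could throw away broad coverage believing it to be none.

Take the whole day. Infect at OD600 0.1 with about 0.1 phage per cell, and integrate from 0 to 24 hours. Credit a phage with every strain whose area falls below 0.8 of its control, once you've checked that against control variation. Note separately when the cumulative ratio first crosses that line, and keep slow phages that fill gaps.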